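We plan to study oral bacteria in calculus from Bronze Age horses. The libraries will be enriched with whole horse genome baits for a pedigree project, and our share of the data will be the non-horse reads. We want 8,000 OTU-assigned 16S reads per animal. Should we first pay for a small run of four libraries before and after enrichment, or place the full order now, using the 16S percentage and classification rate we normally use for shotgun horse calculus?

What stands out is that your bacterial reads will pass through host capture, while your planning figures describe shotgun libraries. Pay for the small run.

In ancient human calculus, the whole human genome capture workflow roughly halves the fraction of apparent 16S reads assigned to OTUs. The proportion aligning to 16S does not fall, so the libraries look healthy while a shotgun assignment rate overstates their usable content. The cause is unknown, and with horse baits this is a risk to check, so don't simply borrow the factor of two.

1. Keep some of each of the four libraries uncaptured, and put the rest through the full enrichment workflow. Sequence both versions.
2. Subsample them to the same number of raw reads, and use identical filtering, alignment and OTU picking.
3. Count unique apparent 16S reads and unique assigned reads. Express each per million reads sequenced, leaving duplicates in the denominator because you pay for those too.
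4. Compare the assigned yields, which matter most. If the assignment rate drops but assigned reads per million hold, unassignable reads are padding the 16S count and you need no extra depth. If neither drops, your usual budget stands.
5. If assigned reads per million fall, the loss is real. Try deeper sequencing first, multiplying the depth by the uncaptured yield divided by the captured yield. Confirm that the additional data bring new unique assigned reads.
6. Set the rarefaction depth from assigned counts, and compare each pair's profiles at that depth. Overall phylum proportions stay similar in human calculus, and your pairs will show whether yours do too.

If you can spare an aliquot of every library, use ordinary shotgun sequencing on it for the bacteria. Otherwise, divide 8,000 by the captured libraries' unique assigned reads per million, and base the order on that many million reads per animal.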